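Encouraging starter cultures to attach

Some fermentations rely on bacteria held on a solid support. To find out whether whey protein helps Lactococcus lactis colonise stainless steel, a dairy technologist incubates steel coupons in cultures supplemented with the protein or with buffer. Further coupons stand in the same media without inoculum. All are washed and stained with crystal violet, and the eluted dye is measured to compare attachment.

Added protein can stain sterile surfaces more heavily than colonised ones. Subtracting the protein-only coupons could therefore hide improved attachment or falsely suggest inhibition. Whether this occurs on steel needs checking, so plot all four groups uncorrected.

Use sterile buffer coupons as the blank for both cultures, and test treated minus untreated across independent experiments. Separately, report sterile protein minus sterile buffer as interference. A gain smaller than this interference might be stained protein alone, and needs confirmation by microscopy or viable counts of attached cells.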